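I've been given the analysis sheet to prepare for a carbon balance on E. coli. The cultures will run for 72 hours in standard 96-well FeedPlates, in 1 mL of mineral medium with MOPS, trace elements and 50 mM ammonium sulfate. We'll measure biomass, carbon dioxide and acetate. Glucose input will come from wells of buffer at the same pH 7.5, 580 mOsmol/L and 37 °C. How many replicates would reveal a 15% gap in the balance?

Before counting wells, I notice that my outputs come from the real system and my input from a mock-up. A mock-up is faithful only if the things left out are inert towards the equipment. If one isn't, every replicate inherits the same bias, and adding more just narrows the error bars around the wrong value.

Among the things left out here is 100 mM ammonium. With this silicone, anything from about 20 mM to our level roughly halves the glucose that can be assayed, perhaps because ammonia reacts with the concentrated sugar before it emerges. The buffer would overstate glucose input about twofold. I could see half the carbon apparently missing and go hunting for a secreted metabolite that doesn't exist.

The input column must therefore come from sterile wells of the actual medium, in the same plate type. I'll ask for three separate wells at each of 6, 12, 24, 48 and 72 hours, with weighing to correct for evaporation, and fit m = v × t + m0 without forcing it through zero. I expect about 0.093 mg/h and 0.9 mg, or 7.6 mg in all. With release varying about 10% between wells, I'll start with eight cultures and carry the calibration's uncertainty into the balance. The sheet will label the input as measurable glucose, since nobody knows whether cells also use any reaction products.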